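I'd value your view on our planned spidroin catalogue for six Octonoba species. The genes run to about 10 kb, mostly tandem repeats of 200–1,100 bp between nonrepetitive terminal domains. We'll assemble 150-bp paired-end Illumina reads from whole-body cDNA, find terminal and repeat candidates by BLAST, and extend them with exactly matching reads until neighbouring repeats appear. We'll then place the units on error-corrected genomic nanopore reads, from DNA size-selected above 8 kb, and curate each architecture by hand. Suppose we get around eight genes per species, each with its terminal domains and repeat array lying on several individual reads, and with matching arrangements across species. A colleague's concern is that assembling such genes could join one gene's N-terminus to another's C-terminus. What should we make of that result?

Your colleague's concern applies to the short-read stage. Reverse transcriptase and PCR can switch templates within repeats, and 150-bp reads can extend into a related gene even with exact matching. But your final linkage comes from separate genomic molecules, and a false cDNA join would not find several nanopore reads carrying both ends and the intervening array.

Could the genomic preparation make the same mistake? Ligation or unsplit reads can fuse unrelated fragments, but only occasionally and at scattered positions. Producing the same tidy fusion several times, and again across species, is very unlikely. Error correction could blur similar paralogues or repeat variants, but should rarely exchange distinct terminal domains, and you can confirm the pairings in the raw reads.

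Shearing during extraction and the 8 kb cutoff mainly affect which genes you recover intact. Very long genes could lack spanning reads, just as weakly expressed ones could be scarce in whole-body cDNA. Neither creates false joins.

I would accept the architectures and terminal pairings as real, because the individual spanning reads directly answer the chimera concern. Report around eight supported genes per species, allowing that a few may have been missed and that exact repeat counts can vary between alleles.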